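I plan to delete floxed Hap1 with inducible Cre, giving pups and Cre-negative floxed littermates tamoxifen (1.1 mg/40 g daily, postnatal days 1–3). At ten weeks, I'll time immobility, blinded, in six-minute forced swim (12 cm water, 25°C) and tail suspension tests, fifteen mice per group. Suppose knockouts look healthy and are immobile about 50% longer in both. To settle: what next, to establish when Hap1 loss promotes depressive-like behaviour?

Both tests measure absence of movement, so weakness or easy fatigue could give the same signal without any change in stress coping. Early Hap1 loss can impair feeding and growth, which makes this worth considering. However, a deficit large enough to raise immobility by half would probably show as poor gait, low activity or laboured swimming from the first minute. That is unlikely in healthy-looking adults, and weight, open-field and rotarod measurements can confirm it alongside the next experiment. Tail contact with the bottom in 12 cm of water could affect swimming scores, but cannot explain the matching suspension result.

The reasonable reading is that postnatal Hap1 loss increases depressive-like behaviour. Because deletion is permanent, this does not yet distinguish a developmental requirement from an ongoing adult one.

The next step is to vary induction age, for example postnatal days 1–3, day 15, day 21 and adulthood, each with tamoxifen-treated Cre-negative littermates. Testing should follow a matched interval of about ten weeks, with an older neonatal-deletion cohort to separate out age at testing, and comparable brain Hap1 depletion should be confirmed. An effect confined to early deletion would indicate a developmental window, whereas an equal effect after adult deletion would indicate a continuing requirement.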